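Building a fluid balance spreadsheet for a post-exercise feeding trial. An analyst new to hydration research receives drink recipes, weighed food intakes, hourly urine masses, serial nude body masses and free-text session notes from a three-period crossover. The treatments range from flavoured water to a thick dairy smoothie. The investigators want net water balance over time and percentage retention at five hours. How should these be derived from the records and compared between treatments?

Work in grams, with one row per participant, period and time point.

1. Calculate water intake as mass consumed times water fraction, using recipes and food tables. Smoothies contain substantial solids, so drink mass overstates water.

2. Estimate the exercise deficit as pre-exercise minus post-exercise nude mass.

3. Calculate net balance as cumulative water intake minus cumulative urine, stool water, estimated evaporation and that deficit. Cross-check against later body masses, which also reflect solids and unabsorbed gut fluid.

4. Calculate five-hour retention as 100 × (water intake minus urine minus stool water) / water intake, starting the clock identically throughout. Malabsorbed carbohydrate can increase stool water, so urine alone may flatter the smoothie.

5. Code notes for spills, vomiting, bowel movements, diarrhoea and missed collections. Never enter missing urine as zero. Estimate stool mass from otherwise unexplained body mass drops, trying 75% and 90% water. If you can't, report retention as an upper bound and state how much stool water would erase each difference.

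6. Fit a mixed model with treatment and period fixed and participant random, adding time and treatment by time for balance. Report pairwise differences with confidence intervals, with and without flagged visits. Keep diarrhoea visits in the main analysis, and call rankings that depend on stool assumptions unresolved.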